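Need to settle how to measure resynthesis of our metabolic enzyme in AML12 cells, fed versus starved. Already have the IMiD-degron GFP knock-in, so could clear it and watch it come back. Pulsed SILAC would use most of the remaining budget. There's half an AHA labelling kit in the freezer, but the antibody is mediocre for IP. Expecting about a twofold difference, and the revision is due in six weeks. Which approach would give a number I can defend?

I'd spend the money on pulsed SILAC, because it measures synthesis directly. Degron recovery also depends on drug washout, degradation and GFP maturation, which could blur a twofold effect, while AHA usually requires methionine withdrawal, which compromises your fed control.

1. This week, have the facility confirm that it can quantify at least three unique peptides from existing lysate. Ask about targeted PRM for sensitivity.
2. In week two, pilot heavy lysine and arginine pulses of 2, 4 and 8 hours. Use dialysed serum wherever serum is present, and add 200 mg/L proline to limit arginine conversion.
3. In weeks three and four, run four independent replicates per condition at two early times, or one within the linear range if money is tight. That leaves a fortnight spare.
4. Report the starved/fed ratio of heavy enzyme made per hour, normalised to cell number, with a confidence interval. Show total enzyme too, since the heavy fraction also depends on pool size.

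Starvation recycles unlabelled amino acids, which can mimic reduced synthesis, so have the facility correct for precursor enrichment using missed-cleavage peptides.

If the peptides are undetectable, or your starvation excludes lysine and arginine, use AHA with matched, brief methionine withdrawal. Click on biotin, capture with streptavidin and blot the knock-in for GFP, which avoids your antibody. Include no-AHA and cycloheximide controls.

If you add degron recovery as supporting evidence, check that it holds at 3, 6 and 24 hours after washout. With a super-degron and iberdomide, start near 10 nM, since after 100 nM or more the signal can rise and then fall again, spoiling a rate estimate.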